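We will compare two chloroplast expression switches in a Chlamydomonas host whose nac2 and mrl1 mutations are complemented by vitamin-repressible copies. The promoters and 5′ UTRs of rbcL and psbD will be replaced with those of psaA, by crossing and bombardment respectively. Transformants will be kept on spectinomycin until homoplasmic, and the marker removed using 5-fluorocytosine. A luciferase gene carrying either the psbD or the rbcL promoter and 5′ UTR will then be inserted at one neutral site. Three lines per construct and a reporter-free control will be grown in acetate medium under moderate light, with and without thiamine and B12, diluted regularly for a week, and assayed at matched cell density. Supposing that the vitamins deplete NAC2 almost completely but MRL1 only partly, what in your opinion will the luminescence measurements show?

My first thought is whether so much engineering leaves a sick host. The psaA sequences might supply less D2 and Rubisco than the native ones, and the extra copies could compete for psaA's own expression factors. But acetate supports growth even without photosynthesis, and each construct is compared with itself in the same host. To mislead, the handicap would have to be severe or depend on the vitamins. The swaps remove that dependence, since native psbD and rbcL no longer need NAC2 or MRL1.

I also wonder whether leftover luciferase could hide repression. A week of regular dilution should allow roughly ten or more doublings, ample to clear even a stable protein.

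Each reporter transcript still needs its own factor for stability. I therefore expect both constructs to glow well above the reporter-free control without vitamins. With vitamins, the psbD reporter should fall steeply, to near background, while the rbcL reporter should fall only partly and remain clearly detectable. That fall need not be proportional to MRL1 loss, because the remaining protein has no native rbcL transcript to serve. Comparing background-subtracted fold repression within each line should show psbD/NAC2 to be the tighter switch.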